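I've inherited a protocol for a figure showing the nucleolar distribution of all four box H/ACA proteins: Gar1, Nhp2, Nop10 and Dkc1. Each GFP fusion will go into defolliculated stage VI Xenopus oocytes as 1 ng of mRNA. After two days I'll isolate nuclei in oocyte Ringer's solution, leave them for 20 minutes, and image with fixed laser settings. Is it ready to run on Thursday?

Nucleoplasmic glare is what people usually warn about, but the 20 minutes in Ringer's will let soluble protein escape.

I'm less comfortable with treating four subunits alike when each has to get into an assembly that already exists. Living in the same complex doesn't mean being replaced at the same rate. A readily swapped part will pick up label, while a part fixed in the core may stay dark however abundant it is.

These oocytes have finished making their nucleoli, so my figure would really show which subunits can still join. Gar1 and Nhp2 should appear in the dense fibrillar component. Tagged Dkc1 and Nop10 get into the nucleus but don't detectably accumulate in nucleoli, probably because their positions are occupied and rarely released. After the wash I'd have two nearly blank panels, suggesting that half the complex lives elsewhere.

So only half of this is ready. Gar1 and Nhp2 can go ahead on Thursday. Dkc1 moves to embryos, where it is known to accumulate, and I'll pilot Nop10 in both systems, since I can't assume that embryos will work for it. I need to order fertilised eggs, inject 100–500 pg at the one- or two-cell stage, and image the following day, after gastrulation, with Gar1 as a control. Before assembling the figure, I'll check that each fusion's background-subtracted nucleolar to nucleoplasmic ratio exceeds one in unwashed nuclei.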